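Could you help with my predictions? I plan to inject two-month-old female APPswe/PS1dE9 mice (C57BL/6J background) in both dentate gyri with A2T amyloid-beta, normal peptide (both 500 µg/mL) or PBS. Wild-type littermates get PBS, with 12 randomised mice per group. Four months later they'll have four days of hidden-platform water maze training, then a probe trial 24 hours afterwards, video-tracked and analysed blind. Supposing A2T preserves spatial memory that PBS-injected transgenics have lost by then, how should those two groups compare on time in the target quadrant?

Time in the target quadrant reflects memory only if the mice can see the room cues and swim normally, so the first question is whether the materials or handling could alter either ability. The C57BL/6J background lacks the retinal degeneration allele that troubles some strains, and APPswe/PS1dE9 mice generally see and swim adequately at six months. Both groups also carry the same transgenes. To distort the comparison, a locally injected peptide would have to change vision or swimming substantially four months later, which is unlikely. Tracked swim speed, floating and wall-hugging, with a visible-platform trial after the probe, would reveal such a change.

The injection also does more than deliver peptide. The needle and fluid injure a structure needed for spatial learning, but anaesthesia, surgery and PBS are shared by all groups, and there are four months for recovery. Damage would have to be severe enough to put every group at chance, which is improbable with a small-volume injection and would be evident in the wild-type controls.

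Amyloid-beta can stick to tubes and syringes or aggregate during handling, changing the delivered dose. At 500 µg/mL, roughly 110 µM, surface losses should be a small fraction. Aggregation state could affect whether A2T protects, but protection is the premise here, and the peptide's state does not change how preserved memory appears in the maze.

The A2T-injected transgenics should therefore spend more time in the target quadrant than the PBS-injected transgenics. The PBS group should lie near the 25% chance level if its memory is fully lost, while the A2T group should lie above chance and approach the wild-type littermates, perhaps 35 to 45% as a rough estimate. Partial impairment or partial protection would narrow the gap without changing its direction.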